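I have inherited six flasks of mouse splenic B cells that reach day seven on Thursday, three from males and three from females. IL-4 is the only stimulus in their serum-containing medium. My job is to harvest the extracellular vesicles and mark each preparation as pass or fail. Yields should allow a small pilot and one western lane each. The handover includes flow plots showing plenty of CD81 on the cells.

A quick CD81 blot could have me failing all six preparations even though they contain vesicles. Those flow plots describe the cell surface, which is a poor guide to a vesicle blot. After a week in IL-4 alone, CD9 is the tetraspanin I can count on detecting. CD81 comes up strongly with LPS, and CD63 with LPS plus IL-4. These flasks have had no LPS, so I will order anti-mouse CD9.

My plan for the bench is as follows.

1. I will clear each supernatant at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, then collect vesicles at 118,000 × g for 70 minutes.
2. Cell-free medium will go through the same spins, since serum can bring its own CD9.
3. I will try the antibody on one male and one female preparation. If I cannot afford 10 µg per lane, this pilot must also establish the smallest detectable load.
4. I will run about 10 µg of each preparation in non-reducing SDS buffer, next to the medium control and cell lysate, and check loading with Ponceau.
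5. After cutting the membrane near 50 kDa, I will probe the bottom for CD9 at about 22–27 kDa and the top for calnexin at about 90 kDa, to look for cell debris.
6. A pass will require clear CD9 above the medium control, no detectable calnexin, and a calnexin band in the lysate. Before failing anything for absent CD9, I will check a known positive sample.

If someone later finds no CD81 or CD63, my verdicts will stand, as either could be present below detection. The marker pattern rests on limited, qualitative evidence, so if we change the mouse age, stimulus or culture length, I will pilot all three tetraspanins before choosing.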